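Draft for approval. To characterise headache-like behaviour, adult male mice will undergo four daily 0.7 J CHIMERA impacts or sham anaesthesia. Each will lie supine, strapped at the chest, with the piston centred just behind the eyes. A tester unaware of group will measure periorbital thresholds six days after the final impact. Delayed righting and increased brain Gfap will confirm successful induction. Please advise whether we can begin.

Comments. Observer bias is the usual objection to von Frey testing, but your tester is blinded. My concern is that both checks of success are broad injury responses, while the intended outcome belongs to one pathway. Checks like these can pass wherever a blow lands, even if the outcome requires a particular spot.

Aiming just behind the eyes puts your contact forward of bregma. Righting and Gfap may both look convincing while thresholds barely move, and you could wrongly report that this injury regimen causes no facial allodynia.

A few millimetres can decide this. Bregma impacts lower periorbital thresholds, but identical impacts about 5 mm forward leave them near sham, while still delaying righting similarly and raising glial markers. The evidence is limited and defines no cutoff, so an intermediate position cannot be assumed to work. Please amend as follows.

1. Centre the piston over bregma, fixing head position by external landmarks.
2. Ink the piston and verify the contact point.
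3. Pilot sham and bregma groups. If you want to retain the forward site, include it at equal energy and estimate the site difference with a confidence interval.
4. Confirm induction with grimace scoring around day five and trigeminal Egr1 around day seven.
5. Size the main study from the threshold change at your chosen site.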